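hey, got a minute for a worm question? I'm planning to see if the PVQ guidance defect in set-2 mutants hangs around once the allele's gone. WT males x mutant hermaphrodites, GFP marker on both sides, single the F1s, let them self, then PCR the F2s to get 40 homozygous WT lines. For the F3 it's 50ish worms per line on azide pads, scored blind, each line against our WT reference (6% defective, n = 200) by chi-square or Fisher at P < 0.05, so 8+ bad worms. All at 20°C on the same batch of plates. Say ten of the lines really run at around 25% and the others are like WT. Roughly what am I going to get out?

If this experiment misled despite blind scoring and matched plates, the likeliest source would be the single WT reference, since every comparison shares its error. At a true 6%, a line averages three defective worms and reaches eight about 1% of the time, giving roughly 0.3 false positives among 30 normal lines. If the true background were 8%, that would rise to one or two. Producing ten would take about 13%, which is hard to reconcile with 12 defective worms out of 200.

The reference also cannot reveal an effect of crossing itself. However, mating and singling would have to roughly double the defect rate in grand-offspring and their progeny to matter much. With the marker on both sides and matched culture, that is unlikely, and it would tend to lift all lines rather than a distinct subset.

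A line at 25% averages 12.5 defective worms and reaches eight about 95% of the time. The expected result is therefore about ten significant lines, usually nine to eleven: nine or ten real ones and occasionally one false positive. Most real lines should show 9 to 16 defective worms, and most others 1 to 5. The design should recover the pattern well.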